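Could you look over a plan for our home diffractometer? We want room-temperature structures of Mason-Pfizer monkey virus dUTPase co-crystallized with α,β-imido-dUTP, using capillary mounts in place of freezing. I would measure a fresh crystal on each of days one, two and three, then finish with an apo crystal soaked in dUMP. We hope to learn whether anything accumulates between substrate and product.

Change your last sample to a fully reacted co-crystal. With this enzyme and analogue, partial reaction gives an extra peak close to the α-phosphorus. The soaked pose puts no atom there, so your series could appear to reveal a pentacovalent species. The pose in aged co-crystals accounts for that peak with a product oxygen.

Set extra drops on the same day, with the same solutions and temperature, and leave them for more than 4 days. You can follow conversion with a drop assay, but accept the endpoint only once its omit map lacks both the β- and γ-phosphates. Crystals sitting in surplus analogue can show substrate much later than you expect.

Measure that crystal in a capillary too, and superpose it on days one to three to confirm the fit at room temperature. For each day, get q from the leaving group and model q substrate plus 1 − q aged product. Five-coordinate phosphorus fits the peak about as well, so look at the leaving group. Where it is weaker than the α-phosphate, report the mixture.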